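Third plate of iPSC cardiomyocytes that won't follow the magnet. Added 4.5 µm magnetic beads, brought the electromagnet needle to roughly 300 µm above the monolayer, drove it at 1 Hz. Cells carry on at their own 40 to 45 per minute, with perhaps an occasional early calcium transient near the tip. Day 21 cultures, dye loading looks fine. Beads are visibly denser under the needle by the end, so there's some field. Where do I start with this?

Start with bead attachment. Beads gathering under the needle are sliding over the cells, so they transmit little force. Coat them with fibronectin or an RGD peptide, allow 30 to 60 minutes to bind, and wash. Bound beads should twitch with each pulse and spring back.

Next comes distance, since force on beads this small is weak at 300 µm. Try 50 to 100 µm with sharp pulses of around 50 ms, watching the cells directly beneath the tip. Include a bead-free well to check whether those early transients come from heat or vibration.

If they still won't follow, pace a sister well electrically at 1 Hz. Failure there points to the culture, while success means you should try larger beads for more force.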